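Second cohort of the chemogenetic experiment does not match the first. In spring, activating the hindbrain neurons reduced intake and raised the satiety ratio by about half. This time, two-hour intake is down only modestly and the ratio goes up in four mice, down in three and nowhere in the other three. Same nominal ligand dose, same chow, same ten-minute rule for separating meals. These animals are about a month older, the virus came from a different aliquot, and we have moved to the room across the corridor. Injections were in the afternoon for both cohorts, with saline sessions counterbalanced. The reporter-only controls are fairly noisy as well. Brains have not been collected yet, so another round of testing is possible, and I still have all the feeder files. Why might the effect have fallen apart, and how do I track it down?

My best bet is weaker or off-target expression from the new aliquot, since small hindbrain targets are easily missed. Noisy controls also suggest that the room or feeders are obscuring a real effect. The extra month is unlikely to matter much.

1. Start with the feeder files. Compare saline sessions between cohorts for intake, spillage and meal timing. Plot cumulative intake at 30, 60 and 120 minutes, and try meal gaps of 5, 10 and 20 minutes. Two afternoon hours contain few meals, so one split meal or unfinished interval can reverse the ratio. Smaller meals alone also inflate it, and it ignores food left from earlier meals. For both cohorts, regress intervals on gut fullness at meal end, estimated by carrying earlier intake forward with square-root emptying. Use a mixed model and compare treatments at matched fullness, treating this as exploratory in mice.
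2. Check the room's light schedule, temperature and traffic, and test the feeders with known weights. The same clock time may now fall at a different circadian phase.
3. Make fresh ligand, checking the salt form and using current body weights.
4. Retest after several days of mock injections. Remove food two hours before dark, inject 30 minutes before returning it at lights off, and run two counterbalanced saline and ligand pairs per mouse, including controls.
5. Give ligand about 90 minutes before perfusion, then score reporter placement and Fos blind to feeding results.

If the same mice respond repeatedly and have the best expression, repeat with freshly titred virus and verified coordinates. If expression and Fos are good throughout, pursue the testing conditions, ideally in the old room.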